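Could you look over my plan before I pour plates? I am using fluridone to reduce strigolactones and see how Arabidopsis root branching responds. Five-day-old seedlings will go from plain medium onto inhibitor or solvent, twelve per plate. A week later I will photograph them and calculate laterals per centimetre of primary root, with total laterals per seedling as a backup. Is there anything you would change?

Mark every root tip at transfer, and count laterals above and below the mark separately. Fluridone adds laterals to existing root while suppressing them on subsequent growth. Your backup total could therefore show nothing, and your density would mix both responses with slower elongation.

Photograph daily and make the main comparison around days three to four, checking that this window suits your conditions. Report counts and lengths for each zone against the matching solvent zone. A higher count above the mark is real induction, however short the root becomes. A single photograph after a week would merge an early response, apparently driven by a brief auxin rise, with later carotenoid deficiency.

Before crediting strigolactones, add back GR24 and put strigolactone mutants on the inhibitor. Expect the mutants to respond like wild type and GR24 to leave elongation unrestored, which would point to another cause. Reserve some roots for auxin measurement at 8 to 24 hours, and include a second phytoene desaturase inhibitor to check specificity.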